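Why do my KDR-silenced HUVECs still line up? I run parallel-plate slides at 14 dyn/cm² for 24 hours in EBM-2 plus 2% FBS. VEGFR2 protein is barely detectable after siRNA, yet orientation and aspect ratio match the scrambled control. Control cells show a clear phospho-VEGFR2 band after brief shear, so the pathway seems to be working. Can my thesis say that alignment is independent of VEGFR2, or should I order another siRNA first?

Repeat the experiment in M199 alongside EBM-2 before doing either. HUVECs need VEGFR2 to align and elongate in M199, but knockdown impairs neither response in EBM-2 with 2% serum. A new siRNA would probably give you the same picture. Your phospho-blot cannot settle the matter, because shear activates the receptor in EBM-2 even though alignment proceeds without it.

1. Plate scrambled, VEGFR2 and Tie-2 siRNA cells from one donor on fibronectin at 100,000 cells/cm². Grow them for 48 hours in EGM-2.
2. Four hours before flow, move half the slides to M199 and half to EBM-2, each with 2% serum and antibiotics.
3. Run both sets at 15 dyn/cm² for 24 hours, and repeat independently.
4. Check the Tie-2 slides, which should align and elongate poorly in both media. A few of these cells may detach in low-serum M199.
5. Stain VE-cadherin and fit ellipses to over 500 cells from five or more fields per channel. Record each channel's major-to-minor axis ratio, parallel fraction and perpendicular fraction.
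6. Test the medium-by-knockdown interaction, and use the pilot's effect sizes to plan further replicates.

M199 also reveals the requirement at 12 dyn/cm² when made up with 20% FBS, 50 µg/mL endothelial cell growth supplement, 100 µg/mL heparin and 1% penicillin/streptomycin. Keep serum matched for your comparison, though, and don't assume that spiking EBM-2 with VEGF can substitute for changing the base.

If you later use treatments that might alter shear sensitivity, try 5, 15 and 30 dyn/cm², since excessive signaling can also reduce parallel alignment.

The evidence for the medium effect is limited and its mechanism is unknown, so let your own side-by-side result decide the wording, and name the medium in your conclusion.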